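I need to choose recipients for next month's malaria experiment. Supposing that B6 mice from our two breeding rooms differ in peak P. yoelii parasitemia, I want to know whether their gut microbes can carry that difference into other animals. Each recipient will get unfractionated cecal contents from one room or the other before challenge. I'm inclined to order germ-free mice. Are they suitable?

Germ-free recipients can mislead when the job is screening single isolates, since a Bacteroides strain may do nothing in them yet restore susceptibility in vancomycin-treated mice from a susceptible colony. My inoculum, though, is the entire cecal community. Germ-free mice do acquire malaria susceptibility that way, and they have no resident bacteria to confuse the comparison between donors. I'll order them, randomize them to the two donor rooms, house the groups separately with several cages each, and compare parasitemia after the same challenge.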